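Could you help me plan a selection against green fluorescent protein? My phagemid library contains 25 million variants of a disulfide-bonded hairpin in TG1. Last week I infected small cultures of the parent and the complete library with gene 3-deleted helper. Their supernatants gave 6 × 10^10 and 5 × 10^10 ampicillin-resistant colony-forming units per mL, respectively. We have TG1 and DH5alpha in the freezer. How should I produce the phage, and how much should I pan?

Carry on with superinfection in TG1. Some randomized libraries yield orders of magnitude less than their parent, perhaps because harmful variants reinfect producers through F pili. Those are candidates for electroporation into F-negative cells carrying helper DNA. Your complete library already yields about as much as its parent, so you have no demonstrated reason to switch, and another electroporation could lose clones.

1. Start with enough library cells to cover all 25 million clones many times over, and grow them to mid-log phase at 37°C.
2. Add helper and grow overnight under the conditions you used last week.
3. Remove the cells and titer the new batch on TG1.
4. Multiply titer by volume and divide by library size. At your present yield, 1 mL supplies an average of 2,000 copies per clone, which is ample.
5. Buffer and block that supernatant, pan, and infect TG1 with the eluate. Superinfect those cells for the next round.

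As with any selection, confirm display and sequence the pool, since titer alone establishes neither folding nor diversity.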